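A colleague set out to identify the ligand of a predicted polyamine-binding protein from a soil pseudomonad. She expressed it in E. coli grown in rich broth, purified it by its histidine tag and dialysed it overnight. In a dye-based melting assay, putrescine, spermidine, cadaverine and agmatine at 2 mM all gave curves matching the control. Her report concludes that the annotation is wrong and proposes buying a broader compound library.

Dialyse the protein through four changes of well-stirred buffer and repeat the same polyamines before ordering anything. E. coli makes polyamines, which may remain bound after one dialysis. A true ligand can produce no shift beforehand and roughly 10 °C afterwards, even though equilibrium theory suggests that 2 mM should suffice either way. If the repeat is blank, unfold in 6 M guanidine hydrochloride, refold by two dialyses, filter, verify cooperative melting and retest. Recovery is not assured, but her present result cannot overturn the annotation.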